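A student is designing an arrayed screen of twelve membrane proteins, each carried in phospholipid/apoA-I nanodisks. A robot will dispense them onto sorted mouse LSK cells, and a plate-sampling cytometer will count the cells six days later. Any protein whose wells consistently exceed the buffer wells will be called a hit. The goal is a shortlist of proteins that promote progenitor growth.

1. Why might inactive proteins score as hits?

Empty disks alone raise total and absolute LSK counts in six-day mouse LSK cultures, and every candidate brings disks with it.

2. Could a 24-hour β-catenin test clear the carrier?

No. Empty disks give no measurable rise then, yet still expand the cells.

3. How should hits be called?

Include buffer and empty disks, made in parallel from the same materials, for all six days. Match disk dose and residual detergent. Shortlist proteins whose absolute counts consistently exceed those with empty disks.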